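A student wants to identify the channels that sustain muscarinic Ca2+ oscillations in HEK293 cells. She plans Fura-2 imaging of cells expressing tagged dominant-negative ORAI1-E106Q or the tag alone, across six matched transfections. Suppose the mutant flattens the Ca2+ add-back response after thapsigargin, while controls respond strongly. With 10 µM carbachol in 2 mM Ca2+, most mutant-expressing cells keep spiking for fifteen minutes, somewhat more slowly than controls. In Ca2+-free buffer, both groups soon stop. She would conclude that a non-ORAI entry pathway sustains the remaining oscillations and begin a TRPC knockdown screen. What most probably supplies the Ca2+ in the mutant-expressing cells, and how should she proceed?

What does the calcium-free result show? It suggests that sustained spiking needs entry from outside, but it does not identify the channel. Could untransfected cells explain the spikes? Not if she scores tagged cells individually.

Does a flat add-back mean that ORAI is silent? The mutant works by poisoning channels assembled with native subunits, so a few wholly native channels may escape. Fura-2 reports the balance of entry and removal, and it also buffers calcium. A trickle that the plasma membrane pumps can match could look like nothing.

Does thapsigargin change anything beyond opening those channels? Yes, it prevents the ER from collecting that trickle. With carbachol, SERCA still works. Most of each spike is recycled, and entry only has to replace the fraction lost. A small residual current could therefore recharge the store between spikes. Recharging would take longer, which fits the slower rhythm.

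Could TRPC channels do it instead? Carbachol generates diacylglycerol, so that is possible. But these results do not require a second pathway, and the slowing already suggests that ORAI contributes.

My reading is that residual native ORAI channels most probably supply the calcium, with ER release producing each spike. I am fairly confident, though these data cannot prove it. She should postpone the screen and repeat the carbachol experiment in mutant-expressing cells with about 1 µM gadolinium. That blocks ORAI, whereas millimolar doses also block extrusion and can preserve spiking. She should then confirm in cells lacking all three ORAI proteins. I expect the oscillations to run down in both tests. Only if they persist would I start the TRPC screen.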